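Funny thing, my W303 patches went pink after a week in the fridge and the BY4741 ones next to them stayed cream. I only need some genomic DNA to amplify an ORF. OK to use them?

Yes, they're fine to use. Standard W303 carries the ade2-1 mutation, which blocks adenine synthesis. Once the cells use up the adenine in the plate, an intermediate accumulates and forms a red pigment in the vacuole, and the color often deepens in the fridge. BY4741 has a working ADE2 gene, so it stays cream. Neither the pigment nor a week in the cold will trouble your PCR.

For a quick prep, suspend a match head of cells in 100 µL of 200 mM lithium acetate with 1% SDS and heat at 70°C for 5 minutes. Add 300 µL of absolute ethanol, vortex, and spin at top speed for 3 minutes. Wash the pellet with 70% ethanol, let it dry briefly, and resuspend in 100 µL of water or TE. Spin down the debris and use 1 µL of supernatant in a 25 to 50 µL reaction, with a proofreading polymerase if you're cloning. If the ORF is more than about 3 kb or won't amplify, a glass bead and phenol prep or a kit gives cleaner template.

If either background will do, I'd take the BY4741, since it derives from the S288C reference strain. W303 has scattered polymorphisms that can look like PCR errors when you sequence the clone. Just check that your ORF isn't one of the genes mutated or deleted in the strain you pick.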